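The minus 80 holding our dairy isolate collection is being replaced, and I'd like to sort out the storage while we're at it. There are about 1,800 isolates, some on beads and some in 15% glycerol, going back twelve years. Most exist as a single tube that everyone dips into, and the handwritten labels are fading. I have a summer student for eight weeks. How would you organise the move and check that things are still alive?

I'd move everything as it is, then have the student rebuild it into master and working stocks.

- Let the new freezer stabilise for 48 hours. Transfer boxes on dry ice, photographing labels and recording positions.
- Revive about 300 isolates weekly for six weeks, starting with the irreplaceable, oldest and most used. Streak a bead or frozen scrape on suitable medium without thawing the tube.
- Check purity, identify anything doubtful, and freeze two vials in 15 to 20% glycerol with printed cryogenic labels. Keep the masters in a separate freezer with restricted access.
- Give non-growers rich broth and longer incubation in the right atmosphere.

If that pace proves too much, rebank the priority isolates and spot-check 10% of the rest by age and format. Keep the originals until their replacements have regrown.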